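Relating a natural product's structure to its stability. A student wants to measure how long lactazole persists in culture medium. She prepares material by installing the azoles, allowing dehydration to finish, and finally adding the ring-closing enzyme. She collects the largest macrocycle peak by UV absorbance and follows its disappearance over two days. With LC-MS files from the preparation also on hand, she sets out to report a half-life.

A half-life fitted straight away would probably describe the wrong compound. Without the ring-closing enzyme, dehydration reaches all five free serines despite the preinstalled azoles. The main product is therefore Dha4-lactazole, whose extra dehydroalanine may alter stability.

She should first check the collected peak's doubly charged ion: 692.20 indicates this analogue, and 701.20 fits lactazole. Merely combining the last two steps would favor another analogue, 18 Da above native. She should remake the material with all enzymes present initially, verify it against a standard, and repeat the decay measurement.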